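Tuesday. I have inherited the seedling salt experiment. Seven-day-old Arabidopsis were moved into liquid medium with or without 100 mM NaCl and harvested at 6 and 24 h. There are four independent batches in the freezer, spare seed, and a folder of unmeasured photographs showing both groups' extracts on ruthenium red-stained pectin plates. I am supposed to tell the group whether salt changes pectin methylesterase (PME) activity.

What catches my eye is that the salt treatment ended at harvest. Both extracts then worked in the same gel, among the same ions. Salt appears to stimulate existing PME, so those photographs could show matching halos despite a real effect. They tell me only about extractable activity.

I need the salt in the gel. I'll extract again with 500 mM KCl, keeping NaCl away from controls, and divide each extract between plates supplemented with water or 100 mM NaCl. Wells get 5 µg protein in equal volumes, with boiled controls on both plates. After a night at 37°C, I'll stain and compare each extract with itself.

I also need evidence from the walls. I'll boil alcohol-insoluble residue in water, spot 5 µg sugar on nitrocellulose and probe with 2F4 and LM18 for de-esterified pectin. Fresh seedlings given salt plus the inhibitor epigallocatechin gallate should show less de-esterification if PME is responsible.

If that holds, salt enlarges the halos and extractable activity stays level, I'll report support for activation. Inside the plant, it remains an inference.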